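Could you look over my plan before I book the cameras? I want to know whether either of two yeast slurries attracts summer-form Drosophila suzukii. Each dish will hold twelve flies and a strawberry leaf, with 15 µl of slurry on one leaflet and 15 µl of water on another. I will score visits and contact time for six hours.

Change the comparison droplet to plain agar. Flies can visit and linger at this non-nutritive gel far more than at water, sometimes about as much as at bait, so water could flatter both slurries.

Try 1–2% agar in water, checking without flies that 15 µl stays raised for six hours. Run each slurry directly against agar, randomising sides, and add agar-against-water dishes to measure the blank's own appeal. Analyse each pairing separately, comparing within dishes. Claim attraction beyond a non-nutritive droplet only where a slurry gets reliably more visits than its agar partner.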